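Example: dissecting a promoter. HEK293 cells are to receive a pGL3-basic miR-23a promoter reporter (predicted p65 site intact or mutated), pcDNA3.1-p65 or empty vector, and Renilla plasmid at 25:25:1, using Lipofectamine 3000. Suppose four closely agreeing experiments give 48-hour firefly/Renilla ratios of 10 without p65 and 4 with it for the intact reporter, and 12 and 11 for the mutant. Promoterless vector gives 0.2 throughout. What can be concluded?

Dual-luciferase assays were developed for readily transfected cultured cells. They rely on plasmids entering together, signals exceeding background, and the reference responding little to treatment. HEK293 cells suit the first requirement, and even the lowest promoter ratio is twenty times background.

The reference deserves a check because p65 can affect the viral promoters that drive Renilla. Explaining the fall from 10 to 4 would require a 2.5-fold Renilla increase. That should also lower the mutant from 12 to about 5 and the promoterless ratio to 0.08, and neither happens.

The mutation could also damage the promoter, leaving it unable to show repression. However, it changes baseline activity by only 20%, and upwards, so there is ample room for a fall. Comparing each reporter with its own baseline accounts for this difference.

The data therefore show that p65 represses the miR-23a promoter reporter, largely through a mechanism requiring the predicted site. Activity falls by 60% with the site intact and by about 8% with it mutated. This fits direct binding, although occupancy and regulation of endogenous miR-23a would need their own measurements.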